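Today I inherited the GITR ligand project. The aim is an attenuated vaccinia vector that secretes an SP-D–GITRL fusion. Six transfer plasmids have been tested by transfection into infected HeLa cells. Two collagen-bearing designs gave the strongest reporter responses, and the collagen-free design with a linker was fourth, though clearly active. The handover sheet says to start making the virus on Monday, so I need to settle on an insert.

I will start two viruses on Monday: the leader and the collagen-free linker design. Collagen-bearing SP-D fusions can express poorly from the genome despite winning as plasmids with the same cassette and cells, so my top two could fail together. That is unproven for GITRL, but repeating the transfection cannot settle it. I will infect production cells with verified, titred stocks at equal multiplicity, harvest together and titrate the supernatants. Whichever recombinant reproducibly gives more activity per millilitre, while replicating like empty vector, goes forward.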